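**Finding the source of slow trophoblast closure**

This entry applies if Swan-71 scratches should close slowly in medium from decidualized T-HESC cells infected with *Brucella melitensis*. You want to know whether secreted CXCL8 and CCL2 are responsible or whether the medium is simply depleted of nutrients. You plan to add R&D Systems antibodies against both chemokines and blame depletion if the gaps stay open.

Blaming depletion after one high antibody dose could wrongly clear both chemokines. With 1 µg/mL of each antibody, rescue disappears and even control cells slow down. Half as much restores closure. Heavy blocking is suspected of stripping away the small amount of chemokine needed for movement.

**Check:** Run each dose in uninfected-cell medium too. Slower closure there, with no rescue in the test wells, calls for less antibody.

**Fix:** Use the pair at 0.5 µg/mL each in both media, and take antibody-free control wells as the standard for recovery.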